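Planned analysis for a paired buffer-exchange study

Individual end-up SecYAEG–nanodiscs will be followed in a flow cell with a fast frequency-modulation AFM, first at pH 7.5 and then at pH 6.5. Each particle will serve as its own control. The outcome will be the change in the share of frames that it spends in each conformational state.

The usual first choice would be the structure that best correlates with each raw frame. However, this instrument also records lines sequentially, and motion between lines more than halves exact-state accuracy in simulated images of this complex. We will therefore render clustered molecular dynamics snapshots as clean and line-jittered pairs, with displacements covering the distortion in both buffers, and train one network to classify and denoise them. Orientation will be fitted afterward to the denoised frames. Each particle's change in occupancy will be calculated from the network's assignments.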